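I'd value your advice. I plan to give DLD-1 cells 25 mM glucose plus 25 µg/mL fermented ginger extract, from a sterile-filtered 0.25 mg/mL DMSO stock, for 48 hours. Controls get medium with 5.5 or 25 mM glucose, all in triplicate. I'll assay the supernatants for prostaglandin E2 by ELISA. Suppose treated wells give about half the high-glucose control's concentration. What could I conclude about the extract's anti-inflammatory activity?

Let's follow what actually goes into each well. Our stock is 0.25 mg/mL, or 250 µg/mL, and we want 25 µg/mL. That is a tenfold dilution, so the treated wells receive 10% DMSO by volume, while neither control receives any. Cell work normally keeps DMSO at about 0.1 to 0.5%.

What does that much solvent do over 48 hours? It is about 1.4 M, enough to disturb membranes, arrest growth and probably kill a large share of the DLD-1 cells. Prostaglandin E2 in the supernatant depends on how many cells are producing it, so losing half the average cell number over the incubation could explain our whole result. An effect that large is entirely likely here. DMSO can also alter prostaglandin production directly, and injured cells can release arachidonic acid, so dividing by surviving cell number would not rescue the comparison.

Could the extract itself be reducing cell number? At 25 µg/mL that is possible, depending on its composition, but we cannot see its contribution beneath the solvent's. The DMSO also goes into the ELISA with the supernatant, where it may shift antibody binding relative to standards made without it. That is secondary to the damage in the culture, and it largely disappears once we lower the solvent.

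So we could conclude nothing about the extract's anti-inflammatory activity from this halving. The likeliest explanation is DMSO toxicity, and we would expect sparse, rounded or detached cells. Adding a 10% vehicle control would only compare two damaged cultures. We should remake the stock at 25 mg/mL, confirm that it dissolves, and dilute it 1:1,000 into medium, with 0.1% DMSO in both glucose controls. If prostaglandin E2 per viable cell then falls while viability holds, we can say that the extract reduces its production under high glucose.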